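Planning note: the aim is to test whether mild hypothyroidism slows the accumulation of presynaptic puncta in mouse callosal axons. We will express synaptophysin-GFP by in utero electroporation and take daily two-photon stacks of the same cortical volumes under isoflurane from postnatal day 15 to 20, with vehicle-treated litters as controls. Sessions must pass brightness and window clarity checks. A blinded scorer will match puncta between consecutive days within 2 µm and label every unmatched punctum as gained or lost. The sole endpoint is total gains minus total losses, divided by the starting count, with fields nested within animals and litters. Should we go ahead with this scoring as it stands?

The apparent weakness is the 2 µm matching rule. Synaptophysin puncta move, young cortex grows and daily registration is imperfect, so some persistent puncta will be scored as lost and gained. Whether this matters depends on how those errors enter the endpoint.

Let one day contain A puncta and the next contain B, with M matched pairs. Losses are A minus M and gains are B minus M, so gains minus losses equals B minus A, whatever M happens to be. Summed across the series, the intermediate counts cancel, leaving the day 20 count minus the day 15 count, divided by the day 15 count. A punctum that drifts 3 µm adds one false loss and one false gain and changes nothing. Mistakenly pairing two different puncta removes one of each. With ordinary one-to-one matching, the threshold could distort turnover rates considerably, but turnover is not being reported.

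Errors in the counts themselves would not cancel. A clouding window or fading signal could imitate slower accumulation, but the brightness and clarity checks address that, and blinding guards against a shifting scoring criterion. Puncta crossing the volume boundary should mostly add noise when the same volumes are relocated. Tissue expansion could move some outward systematically, although the fastest cortical growth is over by day 15, so a difference caused by mild hypothyroidism should be small. Repeated isoflurane may affect synapse development, but both groups receive the same exposure, and the comparison holds under those conditions. Nesting fields within animals and litters prevents the many fields from being treated as independent replicates.

Matching errors thus pose no risk to this net accumulation endpoint, and the design reasonably covers the errors that could affect it. The scoring should go ahead as it stands.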